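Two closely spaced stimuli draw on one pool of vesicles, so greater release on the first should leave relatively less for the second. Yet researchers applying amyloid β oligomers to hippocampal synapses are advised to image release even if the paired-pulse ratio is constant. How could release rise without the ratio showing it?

Each response is roughly glutamate released multiplied by receptor responsiveness. Therefore, measured ratio = release ratio × responsiveness ratio, and opposite shifts can cancel. In mouse CA1, low oligomer doses can increase release without changing the measured ratio. Resting AMPA receptor desensitization is one explanation, though unreplicated. Cyclothiazide inhibits desensitization but could also alter release, so ratios in it, with time-matched controls, provide only support. Imaging removes the receptor term altogether. Since results differ by lab and dose, judge release in your slices from oligomer and vehicle FM1-43 half-lives at one stimulation rate.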